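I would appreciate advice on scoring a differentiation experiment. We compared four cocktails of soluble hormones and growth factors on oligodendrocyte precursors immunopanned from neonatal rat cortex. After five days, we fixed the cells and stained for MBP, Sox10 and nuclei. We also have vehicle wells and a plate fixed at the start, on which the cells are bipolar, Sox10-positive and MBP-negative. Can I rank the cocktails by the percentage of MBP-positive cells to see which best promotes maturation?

Yes, you can. MBP misleads when adipose stromal cells are being reprogrammed, because they already express some, and forced Sox10 adds O4 without full conversion. That work needs myelin-associated glycoprotein plus morphology, scored after three to four weeks or more. Your cells are native precursors that began MBP-negative, and their Sox10 is their own. New MBP therefore reflects maturation, for which five days is a normal interval. Calculate 100 × MBP-positive cells / intact nuclei, compare each cocktail with vehicle across independent preparations, and report total cell numbers alongside.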